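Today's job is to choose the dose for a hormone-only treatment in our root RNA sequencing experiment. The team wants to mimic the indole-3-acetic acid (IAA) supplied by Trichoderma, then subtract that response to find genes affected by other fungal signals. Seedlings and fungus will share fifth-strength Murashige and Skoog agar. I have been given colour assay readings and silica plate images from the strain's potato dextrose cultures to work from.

I could end up subtracting a response the fungus never causes. Broth producers can lack detectable IAA in dilute medium despite abundant precursor and increased root branching. Before picking a dose, I will compare broth with our liquid seedling medium, both with and without 10 mM tryptophan. Because other compounds co-migrate, I need a stained spot of IAA's position and colour, enhanced by tryptophan, plus auxin reporter activity in the extract. Broth-only positives justify no dose. Any actual number must come from mass spectrometry of co-culture agar, which could also reveal root-induced production.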